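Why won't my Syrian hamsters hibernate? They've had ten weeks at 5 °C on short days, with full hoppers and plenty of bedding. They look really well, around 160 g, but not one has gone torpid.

Most likely they are too well fed and heavy. Food shortage is a strong trigger in Syrian hamsters, and with full hoppers they can take three months or more.

- Unless underfeeding would confound your study, ration half. Get approval for restriction in the cold, with weight and bout-length limits, since animals that fail to arouse can die. Keep water available and weigh twice weekly.
- Clear hoards, which defeat rationing, but leave the nest. Spot clean only.
- Slim them gradually to 115 to 135 g on about 8 to 10 g of food daily, adjusted individually. Above 140 g they often hibernate poorly.
- Then give 10 g one day, 5 g the next and 3 g daily thereafter. Expect torpor in roughly ten days. Whether chow or richer sunflower kernels suit this ration is uncertain, so pilot one, checking weight and arousals.
- Check that the short days have registered before cutting to 3 g. Males should have small testes by now. If not, log the light overnight, fix any leak or timer fault, and allow another eight weeks or more.

You could also be missing bouts. Sprinkle sawdust on each sleeping animal's back, and if it is still there the next day, suspect torpor. Check torpid animals' breathing daily.

If the rationed animals cycle well, ration the rest. If nothing happens by about week 16 to 18, start again with younger, lighter adults, ideally from a colony known to hibernate well, as some individuals never do.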